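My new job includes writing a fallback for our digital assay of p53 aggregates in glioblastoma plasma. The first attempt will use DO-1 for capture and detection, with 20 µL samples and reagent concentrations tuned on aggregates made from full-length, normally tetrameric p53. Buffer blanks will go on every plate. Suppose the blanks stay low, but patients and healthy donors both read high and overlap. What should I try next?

Most people would wash or block harder, but reagents sticking to the beads would raise the blanks too.

What stands out is that the design treats a repeated epitope as proof of aggregation, in a protein that repeats it when perfectly normal. Wherever the ordinary form meets an assay's definition of the abnormal one, healthy samples give real, specific binding. Raising the sensitivity just amplifies that along with the target.

Our donors' signal would probably come from native p53 dimers and tetramers bridging two DO-1 molecules. I could spend weeks titrating, keep overestimating the donors' aggregates, and finally abandon a difference that exists.

So the fallback is a change of detector. Biotinylated PAb240 needs unfolded p53, and with DO-1 capture it discriminates patients far better than a second DO-1 does. I will start at 0.3 µg/mL for ten minutes, followed by 150 pM streptavidin-β-galactosidase for ten, washing after each step. I should expect it to look worse on recombinant aggregates, which favour the wrong pair. Both detectors will therefore go onto plasma from at least ten patients and ten identically collected donors, and I will choose by the gap between groups and by how near the donors sit to the blank.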